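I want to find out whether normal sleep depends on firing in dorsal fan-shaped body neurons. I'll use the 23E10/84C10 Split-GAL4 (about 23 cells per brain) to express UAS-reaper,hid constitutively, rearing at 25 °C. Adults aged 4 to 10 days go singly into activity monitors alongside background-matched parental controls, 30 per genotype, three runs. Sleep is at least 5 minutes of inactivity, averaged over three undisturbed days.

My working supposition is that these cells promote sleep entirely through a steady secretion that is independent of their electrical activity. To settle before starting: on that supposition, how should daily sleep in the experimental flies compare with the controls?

The usual way to test whether firing matters is to silence neurons, for example with Kir2.1. That logic relies on the cells remaining alive and able to do everything else, so that an activity-independent secretion continues and sleep stays normal. Your flies won't have that property. Reaper and Hid trigger apoptosis, and a dead neuron neither fires nor secretes.

Could enough cells survive, or the circuit compensate, to hide the loss? Most of the secretion would have to be retained or replaced. Expressing both death genes constitutively is usually effective, and your adults are at least four days old, so partial survival or compensation is more likely to shrink the effect than erase it. A co-expressed GFP reporter would show how many cells remain.

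I would also consider whether switching to Kir2.1 just brings back the same problem, since lifelong expression can disturb neuronal development or survival. That has no bearing on your present cross, and it is much less likely than with deliberate ablation. Restricting expression to adults and checking the cells' anatomy would largely address it.

On your supposition, the experimental flies should sleep less each day than both parental controls, by an amount that depends on how much the secretion contributes. You would see the same result if the cells promoted sleep through firing, so this experiment cannot separate the two. To do that, add adult-induced Kir2.1 with temperature-matched controls if you use heat for induction. Your supposition predicts normal sleep with silencing but reduced sleep with ablation.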